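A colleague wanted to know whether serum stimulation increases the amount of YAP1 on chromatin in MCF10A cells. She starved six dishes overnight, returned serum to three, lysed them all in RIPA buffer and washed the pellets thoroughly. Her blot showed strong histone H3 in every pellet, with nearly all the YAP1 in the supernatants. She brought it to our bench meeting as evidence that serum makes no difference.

That conclusion is premature. RIPA can strip YAP1 from chromatin while H3 stays put, hiding a real difference. Ordinary fractionation suits nuclear-versus-cytoplasmic questions, but harsh washes call for crosslinking first. She should treat rinsed, intact cells with 1 mM dithiobis(succinimidyl propionate), or DSP, in PBS for 30 minutes at room temperature, then quench with Tris. She can then extract with 6 M guanidine lysis buffer, wash the pellet in PBS and cleave the links with DTT before blotting. Washout varies between labs, so she should check against a DSP-free dish and matched immunofluorescence.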